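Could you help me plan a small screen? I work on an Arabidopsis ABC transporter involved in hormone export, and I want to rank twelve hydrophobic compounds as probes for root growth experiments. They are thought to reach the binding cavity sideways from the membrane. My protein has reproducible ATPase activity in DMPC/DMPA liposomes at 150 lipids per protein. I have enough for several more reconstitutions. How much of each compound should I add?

The customary design tests everything at about tenfold excess in your existing liposomes, but it could make good inhibitors look inactive. Compounds that approach through the membrane can need some thirty times the dose in DMPC/DMPA that they need in native-like lipids, possibly through poor penetration. Support for that figure is limited, and it may not carry over to a plant protein, so begin with a pilot.

Make a second batch in lipids modelled on your transporter's home membrane, keeping 150 lipids per protein. In both batches, test your likeliest compounds at 1, 3, 10, 30, 100 and 300 molecules per protein. Keep the top point, since the response may only appear there. Preincubate for an hour at room temperature and normalize to each batch's solvent control.

Work out the maximum share of the membrane that is drug as R/(R + 150), where R is the molar excess. At 300 it is two thirds, so lost activity might mean damaged vesicles or aggregation.

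Then rank all twelve in whichever mixture preserves basal activity and responds at low doses.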